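A biochemist would naturally assume that putting negative charges into a greasy binding groove ruins it. In the protein carrier TRC40, this does release ordinary cargo. Certain cargo proteins remain, however, possibly held by charge, and assuming a dead groove assigns them to the wrong site.

A circuit modeller might equally assume that enough repressor silences a promoter. Bacterial T7 promoters instead level off above background, with stronger promoters leaking more, so the model promises too much repression. The cases share no known mechanism, but both mistake reduction for elimination.

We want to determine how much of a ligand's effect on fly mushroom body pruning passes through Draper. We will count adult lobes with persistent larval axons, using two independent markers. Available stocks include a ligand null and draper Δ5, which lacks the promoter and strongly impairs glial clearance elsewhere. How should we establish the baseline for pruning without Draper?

Any estimate of a component's share depends on the condition chosen to represent its absence. If activity lingers there, the baseline is high and the share comes out small. Δ5 could supply that false baseline, leaking like the promoter and, like the groove, failing one test while passing another. The unexplained pruning would then be assigned to a redundant receptor.

Use a verified protein null. A strong phenotype elsewhere does not certify Δ5, which retains Draper and leaves most mushroom bodies normal, whereas a coding null is fully penetrant. No fitted leak correction is needed when the gene can be removed. Delete the coding region, confirm protein loss in pupal brains, and score the deletion with Δ5, wild type and the ligand null before considering another receptor.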